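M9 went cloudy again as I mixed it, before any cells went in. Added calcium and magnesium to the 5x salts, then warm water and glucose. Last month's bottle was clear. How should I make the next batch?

The cloudiness is almost certainly calcium phosphate, possibly with some magnesium phosphate, formed when the metals met the concentrated salts. Next time, put the water in first and the calcium last.

For one litre, start with about 780 ml of sterile water at room temperature, since warmth encourages the precipitate. Mix in 200 ml of 5x salts, 20 ml of 20% glucose and 2 ml of 1 M MgSO4, then add 100 µl of 1 M CaCl2 while swirling. Sterilise the stocks separately and don't autoclave the finished medium. A wisp that vanishes as the calcium goes in is normal. Using 1 ml of 0.1 M CaCl2 makes it easier to disperse.

If it still clouds, note which addition does it. Check the calcium first, because the final concentration should be only 0.1 mM and a tenfold slip is easy. Then check that the diluted salts are around pH 7, and remake them if they are much above 7.4. If both are right, try fresh deionised water.

Discard the cloudy batch, as it is unlikely to clear and will interfere with OD readings. If you need medium today and the haze keeps returning, most E. coli strains grow well without added calcium, provided you leave it out of every culture you are comparing.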